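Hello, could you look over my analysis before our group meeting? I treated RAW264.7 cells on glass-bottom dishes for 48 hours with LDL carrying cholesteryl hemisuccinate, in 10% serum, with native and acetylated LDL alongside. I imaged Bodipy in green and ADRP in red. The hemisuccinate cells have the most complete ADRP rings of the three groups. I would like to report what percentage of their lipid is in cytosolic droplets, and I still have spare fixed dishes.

The natural first move is to divide ADRP-ringed Bodipy volume by total Bodipy volume, but that could misassign most of your lipid. After this loading, even complete rings can surround deposits that appear to be endolysosomal. Here is my plan.

1. Stain the spare dishes for Bodipy, ADRP and, in far red, LAMP-2, so that you test the ringed structures themselves.
2. Plot intensity across each structure in a single confocal slice. A lipid peak between two LAMP-2 peaks indicates an endolysosome, whatever ADRP shows.
3. Choose a ring cutoff that leaves your acetylated LDL droplets negative.
4. Accept as droplets only structures with ADRP and no LAMP-2 ring. Divide their summed volume by each cell's total Bodipy volume, listing double-positive and unresolved structures separately.

This behavior rests on limited evidence, and other labs' findings are mixed. Check yours by electron microscopy, looking for an endolysosome's bilayer versus a droplet's monolayer.

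If the meeting comes first, present "ADRP-decorated neutral lipid structures" with the compartment unassigned, noting that endolysosomes are likely.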